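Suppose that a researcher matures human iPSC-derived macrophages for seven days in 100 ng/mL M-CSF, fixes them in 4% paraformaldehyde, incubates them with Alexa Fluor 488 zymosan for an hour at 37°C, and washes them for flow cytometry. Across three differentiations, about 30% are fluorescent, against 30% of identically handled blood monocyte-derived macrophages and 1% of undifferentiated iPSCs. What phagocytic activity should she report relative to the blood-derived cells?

The cells were fixed before they met the zymosan. Phagocytosis requires a living cell to spend ATP, remodel actin and wrap membrane around a particle, and 4% paraformaldehyde stops all of this. An hour at 37°C will not restore it.

Could the fluorescence simply come from particles stuck to the outside? Fixed macrophages can still bind zymosan, washing does not remove every particle, and ordinary flow cytometry scores attached and internalised particles alike. With live cells, surface binding would be some fraction of the signal. Here, with engulfment impossible, it accounts for essentially all of the particle signal.

The comparisons do not rescue the measurement. The blood-derived macrophages were also fixed, so matching their 30% shows only that a similar proportion of cells retains particles. The 1% in undifferentiated iPSCs is consistent with their having a less adhesive surface and lacking macrophage receptors. Agreement across three differentiations shows that the binding is reproducible.

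She should therefore report no value for relative phagocytic activity, since this experiment did not measure it. To obtain one, she should incubate live cells with zymosan, wash them, and quench external fluorescence with trypan blue immediately before flow cytometry. Parallel samples kept on ice or treated with cytochalasin D will give the background from binding alone. She can then subtract that background and compare uptake between the two macrophage types.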